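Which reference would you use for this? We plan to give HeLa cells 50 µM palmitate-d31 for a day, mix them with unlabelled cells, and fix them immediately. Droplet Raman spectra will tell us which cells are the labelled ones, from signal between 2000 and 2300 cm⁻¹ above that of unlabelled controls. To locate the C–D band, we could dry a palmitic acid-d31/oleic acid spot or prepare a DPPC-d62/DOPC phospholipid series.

Either way, you are comparing a label inside cells with the same label packed in another material. Packing changes band shape, which misleads you if your conclusion is drawn from that shape. Palmitate-loaded droplets can have an ordered band that the fatty acid mixtures miss, probably through incomplete mixing, while nearly pure DPPC-d62 comes close. For measuring order, that would decide the choice.

Your droplets may well differ from the fatty acid spot too, but you are asking only whether deuterium is present. A narrower, slightly shifted band still lies well inside your window, and unlabelled cells have no band there. Use the single fatty acid spot to confirm that the instrument sees C–D. Then subtract each droplet's baseline, integrate the window, and set your threshold from the unlabelled controls.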